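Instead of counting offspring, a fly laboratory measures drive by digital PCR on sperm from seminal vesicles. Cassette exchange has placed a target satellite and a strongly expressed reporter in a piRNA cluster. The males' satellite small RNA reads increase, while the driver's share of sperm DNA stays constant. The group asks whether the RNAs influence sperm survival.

The allele ratio reflects sperm survival, which depends on RNA abundance multiplied by activity. Reads establish only abundance. Since the reporter's promoter might suppress activity, even perfectly precise PCR leaves the null ambiguous. It follows that you must excise the reporter, verify the remaining insert, and remeasure against matched marked and parental males. That comparison also checks for interference, which remains poorly established. Raising the native satellite's RNAs provides independent corroboration. Kipferl loss serves this purpose only when replicated sequencing demonstrates more of those small RNAs in testes of the genotype supplying the sperm.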